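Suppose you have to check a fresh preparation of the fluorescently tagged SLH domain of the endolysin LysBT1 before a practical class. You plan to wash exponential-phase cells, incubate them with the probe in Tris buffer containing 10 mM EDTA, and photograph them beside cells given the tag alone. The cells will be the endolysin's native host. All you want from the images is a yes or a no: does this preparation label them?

Now, when would that buffer mislead you? It would if you were mapping a binding range. This probe labels untreated E. coli BL21(DE3) and Geobacillus stearothermophilus, and both go dark in 10 mM EDTA, so a survey needs every strain tested with and without it. But look at which cells we have. The native host is already known to label in both conditions, and its signal even appears to rise with EDTA. An untreated portion would add nothing to our yes or no. Keep the buffer and run the check as planned.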